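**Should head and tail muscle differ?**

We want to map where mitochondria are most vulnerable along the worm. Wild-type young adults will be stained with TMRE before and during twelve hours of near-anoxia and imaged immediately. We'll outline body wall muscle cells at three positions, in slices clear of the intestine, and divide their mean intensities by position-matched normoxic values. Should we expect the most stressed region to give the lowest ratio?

**Best answer**

Gut autofluorescence would be most people's worry, but your slices avoid the intestine.

Consider instead what a ratio to untreated controls can cancel. It handles influences common to both groups, while any stained material that appears only with treatment stays in the numerator. If that material is unevenly distributed, it can rearrange a ranking.

Oxygen deprivation this severe causes mitochondrial proteins to aggregate in wild-type muscle, and TMRE lights up the deposits, by an unknown mechanism. They are rare in air. Your ratios are thus likely to run high, and a region rich in aggregates could appear to be the best preserved. I can't predict whether they vary from head to tail, so the lowest ratio needn't mark the greatest depolarization.

Make two maps, one of puncta counts and one of potential with the puncta excluded. At each position, build a mitochondrial mask that includes weakly stained tubules. Find compact spots by local contrast, keeping the settings constant across positions and groups, and erase them along with about one optical resolution width of their surroundings. Record the area lost, then calculate your ratios from the median background-subtracted intensity that remains.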